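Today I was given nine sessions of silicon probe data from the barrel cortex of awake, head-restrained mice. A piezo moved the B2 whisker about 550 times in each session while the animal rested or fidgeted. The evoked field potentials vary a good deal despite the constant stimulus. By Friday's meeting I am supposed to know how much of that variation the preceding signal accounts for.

Quiet and active waking differ spectrally up to about 20 Hz, so the 1–5 Hz synchronization index borrowed from anesthesia could lose me a third of what's predictable. I'll therefore tune each session's numerator, keeping 1–50 Hz power as the denominator and sweeping lower cutoffs from 1 Hz and upper cutoffs from 5 to at least 40 Hz. With onset level as the other predictor, I'll choose by cross-validation within training trials, then report held-out performance and band alongside the 1–5 Hz result. One layer 4 channel should suffice.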